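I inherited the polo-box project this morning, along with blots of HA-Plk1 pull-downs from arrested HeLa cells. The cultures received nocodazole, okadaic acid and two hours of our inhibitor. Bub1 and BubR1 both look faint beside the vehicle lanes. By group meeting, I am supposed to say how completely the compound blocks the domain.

Both partners need Cdk1 priming, though, and inhibiting Plk1 probably drags Cdk1 down. Even with those additives, I could lose a third to over half without any competition.

I'll quantify self-primed phospho-PBIP1/CENP-U per unit bait instead, taking 1 − treated/vehicle as apparent inhibition, provided its shifted band holds in the input. I also need a Plk1 mutant that binds phosphopeptide but resists our compound, since whatever leaves that bait reflects indirect or off-target effects. Other groups get mixed results, so I'll see whether BubR1 actually leaves it here.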